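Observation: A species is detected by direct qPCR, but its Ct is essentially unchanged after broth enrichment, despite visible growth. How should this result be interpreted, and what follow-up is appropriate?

The likeliest interpretation is that other organisms grew while the target did not. Turbidity is not species specific, and DNA carried over from the sample can persist, so the result establishes neither viability nor death.

First account for dilution and extraction volumes. A 1:100 inoculation should delay Ct by about 6.6 cycles, so matching the undiluted sample could mean hundredfold growth. The proper baseline is the inoculated broth at time zero. With equal DNA input, Ct reflects only the target's share of the total.

If there is still no increase, consider these explanations:

- The conditions were unsuitable or competitors took over. Try selective medium or the species' preferred temperature and atmosphere.
- The broth was harvested too early. Some species, such as Histophilus somni from cattle swabs, can keep rising for hours after total growth levels off, so try longer incubation.
- The cells were dead or injured, particularly after antibiotics or freezing. Use fresh material with a nonselective recovery step.
- Inhibition masked growth. Dilute the extract tenfold, and repurify if the shift is well below 3.3 cycles.
- The signal is background, especially if Cts are late. Check extraction blanks and uninoculated broth, and replace contaminated reagents.

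The most informative follow-up is to incubate the sample alone, the sample with about 100 CFU of live target, and that spike in clean broth. Test equal volumes at 0, 24 and 48 hours, adding samples every few hours around and after the turbidity plateau, and plate in parallel. A drop of three or more cycles supports growth. Failure of both spikes implicates the conditions, growth only in clean broth suggests competition or sample inhibitors, and growth of both without a rise in the sample alone suggests the original target was nonviable or unculturable. If the target rises late, set the harvest time from its own curve in known-positive samples. If recovery remains poor, rely on direct qPCR and report "DNA detected, growth not demonstrated."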